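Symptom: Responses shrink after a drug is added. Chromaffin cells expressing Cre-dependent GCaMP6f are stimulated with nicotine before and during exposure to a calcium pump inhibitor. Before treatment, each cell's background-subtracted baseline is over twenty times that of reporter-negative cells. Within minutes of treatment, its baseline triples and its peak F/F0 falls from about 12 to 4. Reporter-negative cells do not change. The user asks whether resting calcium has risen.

Interpretation: Elevated resting calcium is the appropriate reading. Weak expression can compress ratios in barely fluorescent cells, where autofluorescence may dominate F0. These cells began far above that level and brightened within minutes, too quickly for expression to explain it.

Action: Analyze the recordings as usual. Report each cell's baseline change, and normalize both peaks to its pretreatment F0, comparing with vehicle controls. A tripled denominator accounts for the fall from 12 to 4, so the peak fluorescence is about the same and the resting level has moved.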